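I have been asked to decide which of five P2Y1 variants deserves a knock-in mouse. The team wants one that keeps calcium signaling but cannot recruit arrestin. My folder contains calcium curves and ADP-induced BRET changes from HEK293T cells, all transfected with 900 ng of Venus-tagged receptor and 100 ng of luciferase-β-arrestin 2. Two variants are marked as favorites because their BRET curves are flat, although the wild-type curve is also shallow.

I can't choose a mouse from those curves. P2Y1 is constitutively active, and at ninefold excess it may occupy the arrestin before ADP arrives. A flat curve could mean either no recruitment or recruitment that is already complete. Subtracting vehicle has hidden the difference, and the weak wild-type response makes me suspicious.

My main job is therefore to repeat the measurement with far less receptor. For wild type and every variant, I'll set up six-well transfections with 1, 3, 10, 30, 100, 300 and 1,000 ng. Arrestin stays at 100 ng, empty vector evens out the totals, and one well gets no receptor. These aren't proven optima, but I need the whole range to get off any plateau.

Cells from each well will get 15 minutes with vehicle, 10 µM ADP or 10 µM MRS2500, the inverse agonist. From the acceptor/donor emission ratios, I'll calculate net basal BRET as vehicle minus donor-only and ΔBRET as ligand minus vehicle.

I want steady donor counts and baselines that decline with dilution. Against the acceptor-to-donor expression ratio, real basal binding should saturate, while a free Venus control should stay weak and linear. I'll also measure baselines with 0.2 U/mL apyrase to look for released agonist, remembering that it neither rules out local nucleotides nor substitutes for lower expression.

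For each construct, I'll run full curves where positive ΔBRET is largest and reproducible, with wild type at comparable expression. If a variant has a high baseline that MRS2500 reduces, and gains an ADP response on dilution, it recruits arrestin and comes off my shortlist. A real candidate is expressed and signals through calcium, yet lacks both basal and induced recruitment across levels where wild type responds. Even then, my recommendation will say that it rests on tagged receptors in one cell line.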